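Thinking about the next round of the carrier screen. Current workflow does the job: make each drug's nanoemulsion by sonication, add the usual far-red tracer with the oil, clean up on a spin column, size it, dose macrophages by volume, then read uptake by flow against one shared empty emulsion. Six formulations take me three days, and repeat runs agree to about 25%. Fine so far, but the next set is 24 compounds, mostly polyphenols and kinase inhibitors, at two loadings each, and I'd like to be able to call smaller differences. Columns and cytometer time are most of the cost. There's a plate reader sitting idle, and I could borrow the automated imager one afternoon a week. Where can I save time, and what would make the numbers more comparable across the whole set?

The biggest gain is to measure each cleaned emulsion's tracer fluorescence on the plate reader and dose matched amounts of carrier. Dosing by volume turns variable column recovery into apparent uptake differences. Read one aliquot dissolved in a solvent such as isopropanol for recovery, and another intact for brightness, since a drug sharing the droplets can dim the dye even without spectral overlap, mimicking lower uptake. Dose by the first and correct uptake by the intact-to-dissolved ratio. Include drug-only cells to catch autofluorescence and toxicity.

Take both readings before the column too, against a matched empty emulsion. If dimming persists after dissolving, dose by each formulation's own after/before recovery and calibrate its brightness separately. Curcumin can dim DiD while sparing the closely related DiR, so try DiR if your tracer is affected and your instruments can read it. Other drugs and carriers may differ, so check each pairing, and confirm affected hits with an unaffected dye, since corrections may not hold inside cells.

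For speed, premix the tracer into one oil stock, fix the sonication volume and cooling, and move to 96-well plates. Run blocks of about twelve formulations, keeping both loadings together, each with a fresh empty emulsion and a shared reference. Independent preparations on different days will resolve small differences better than extra wells.

Try a few formulations with and without columns, including your least soluble compounds at high loading. If size, uptake and viability agree, reserve columns for hits, bearing in mind that free drug stays in the screen.

I'd use the imager for the main readout, fixing plates through the week without detergent and measuring tracer per cell with a nuclear stain. Check it against flow on your existing six first, then keep flow for confirming hits. Reading washed cells on the plate reader is quicker still, if signal allows and you normalise to cell number.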